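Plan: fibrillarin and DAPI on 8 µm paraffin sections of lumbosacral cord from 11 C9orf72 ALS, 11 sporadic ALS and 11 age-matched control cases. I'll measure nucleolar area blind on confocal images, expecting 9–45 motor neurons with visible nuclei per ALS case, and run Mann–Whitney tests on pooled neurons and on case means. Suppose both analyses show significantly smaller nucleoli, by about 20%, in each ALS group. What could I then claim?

With 9–45 neurons per case, the better-preserved cords will dominate your pooled test, and those neurons aren't independent. Your case means weight each donor equally, though, and small counts mainly add noise. Since both analyses agree, uneven sampling is an unlikely explanation.

Handling could also alter the outline you measure. Formalin masks epitopes, alcohols, xylene and hot wax shrink tissue, and retrieval can extract protein, while antibody access and mountant affect brightness and hence thresholded area. A 20% area loss means about 11% in diameter, so processing would have to differ systematically between controls and both ALS groups. That is unlikely with comparable fixation, postmortem intervals and shared staining runs. The blade clips some nucleoli, but clips larger ones more often, tending to narrow the gap. DAPI leaves nucleoli dark, and autofluorescent lipofuscin is cytoplasmic, so neither should distort a fibrillarin outline within the nucleus.

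You could claim that surviving lumbosacral motor neurons have about 20% smaller fibrillarin-defined nucleolar area in both C9orf72 and sporadic ALS than in controls. Lead with the case means, with 11 per group. This is consistent with a shared nucleolar abnormality, but doesn't establish impaired ribosome production or a cause of degeneration. It also doesn't distinguish shrinkage from preferential loss of large neurons, so report soma and nuclear areas alongside it.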